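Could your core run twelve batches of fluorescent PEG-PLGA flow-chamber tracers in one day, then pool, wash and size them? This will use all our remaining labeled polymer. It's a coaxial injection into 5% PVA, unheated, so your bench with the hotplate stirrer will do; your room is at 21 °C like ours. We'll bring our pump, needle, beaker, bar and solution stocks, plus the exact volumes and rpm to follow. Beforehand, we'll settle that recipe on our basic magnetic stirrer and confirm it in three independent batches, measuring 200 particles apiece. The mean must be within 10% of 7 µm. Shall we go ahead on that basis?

The pump, needle, beaker, bar and stocks all travel with the recipe, so injection geometry and solution composition should carry over. Both rooms are at 21 °C and the heater stays off, leaving little reason to expect different starting viscosity or solvent evaporation. Three batches of 200 particles should also establish the mean and its repeatability adequately, provided the distribution is not unusually broad.

Those batches, however, validate the recipe on a stirrer that will not be used for production. Droplets of this size are generally much smaller than the needle bore, and their breakup depends on the flow in the beaker. The same nominal rpm need not reproduce that flow. A basic stirrer's setting may differ from its actual speed under load, while a hotplate model can have a different magnet and a larger gap to the bar, making wobble or decoupling in viscous PVA more likely. If diameter varies roughly inversely with speed, a speed difference of about ten percent would consume the whole tolerance.

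The two stirrers may well agree, but the proposed order of work would reveal a mismatch only after all the labeled polymer had been used. Pooling averages random variation among batches and does nothing for a shift shared by all twelve. Washing would not reliably correct that shift either.

The recipe could be requalified on the core's hotplate, but that would cost time and material. Since nearly everything else is already being carried over, it is easier to remove the remaining difference by bringing one more small piece of equipment. The three confirmation batches would then apply to the actual production apparatus.

Go ahead with one change: bring the basic magnetic stirrer on which the recipe was confirmed, and run all twelve batches on it at the validated setting.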